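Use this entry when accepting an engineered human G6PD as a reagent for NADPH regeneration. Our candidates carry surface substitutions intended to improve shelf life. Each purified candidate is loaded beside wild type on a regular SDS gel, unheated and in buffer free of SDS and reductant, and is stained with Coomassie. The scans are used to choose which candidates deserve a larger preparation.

1. Do not select for the heaviest dimer signal. Good enzyme largely falls apart on this gel, while faulty structural NADP+ binding can yield a persistent, slow dimer with little activity.
2. Incubate candidates, wild type and defective K403Q identically, because buffer and ligands affect assembly. Measure your own wild-type baseline, since the usual 70% monomer refers to Western blots.
3. Quantify the upper, middle and lower bands near 116 kDa separately, because pooling hides the slow species. Divide each background-corrected band, and the monomer, by the sum of all four.
4. Compare with wild type across three or more independent runs by one-way ANOVA and Dunnett's test, to allow for gel variation.
5. Hold back candidates with increased upper dimer and decreased monomer, as they are probably defective.
6. Check these by activity, size exclusion and a fully denaturing gel, where the shift should vanish. Experience elsewhere is mixed, and stabilizing a normal oligomer can be useful.
7. Choose among the rest by specific activity and thermostability, because normal bands do not guarantee function.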